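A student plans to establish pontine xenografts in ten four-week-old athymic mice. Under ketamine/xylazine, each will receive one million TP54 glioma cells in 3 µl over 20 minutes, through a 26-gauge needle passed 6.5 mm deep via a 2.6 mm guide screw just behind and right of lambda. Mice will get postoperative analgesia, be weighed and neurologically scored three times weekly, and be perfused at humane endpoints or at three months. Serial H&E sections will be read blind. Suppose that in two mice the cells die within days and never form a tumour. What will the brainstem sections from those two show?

If the cells die within days, these mice should reach three months, so I'm picturing an injury that has had about twelve weeks to heal. Athymic mice still have microglia and macrophages, which will clear the dead cells well before then.

Could the procedure itself leave damage resembling a tumour's effects? A 26-gauge needle is about 0.46 mm wide, so it will cut a track and cause some bleeding. The screw sits in the skull, and although its tip may indent the underlying colliculus or cerebellum, it ends well above the pons. Three microlitres is appreciable for a mouse pons, but at 0.15 µl per minute the fluid can disperse or escape up the track with little tearing. To mislead me, the injury would have to leave a large cavity, distorted anatomy or a dense cellular lesion. That would probably take a substantial haemorrhage or infection, which is uncommon and would usually show as early deficits or weight loss. A healed track contracts and lacks the crowded, atypical, dividing cells of a glioma.

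I therefore expect essentially normal brainstem in both mice, with preserved architecture and no tumour, infiltration or mass effect. A few serial sections may catch a thin glial scar, some haemosiderin-laden macrophages or a tiny slit at the deposit site, and even these may be hard to find on H&E. The blinded reader should readily distinguish these brains from those with established tumours.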